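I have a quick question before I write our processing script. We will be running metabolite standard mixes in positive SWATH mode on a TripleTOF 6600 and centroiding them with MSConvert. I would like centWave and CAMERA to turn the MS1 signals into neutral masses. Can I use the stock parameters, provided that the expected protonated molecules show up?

No. The stock prefilter lets most protonated molecules through but deletes most of their adducts and fragments, leaving CAMERA unable to work out half or more of the masses. Put `prefilter = c(0, 0)` in `CentWaveParam`, which is the change that counts most. Then turn down the correlation cutoff in `groupCorr` so that recovered ions stay with their parent, although how far is best remains open. Sign off on the script once known standards keep the partner ions visible in their raw spectra and yield the correct masses.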